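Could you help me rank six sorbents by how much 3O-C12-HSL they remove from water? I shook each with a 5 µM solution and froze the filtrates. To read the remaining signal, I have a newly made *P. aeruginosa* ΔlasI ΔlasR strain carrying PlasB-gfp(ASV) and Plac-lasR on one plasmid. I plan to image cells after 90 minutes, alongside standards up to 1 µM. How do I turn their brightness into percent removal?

Most people would read the filtrates straight off those standards and call the darkest sample the winner. However, your strain could be dark in every sample, because Plac-lasR can fail to provide detectable receptor activity in *P. aeruginosa*. Establish the calibration before thawing anything.

Expose your strain and a reporter-carrying ΔlasI strain with native lasR to solvent or 1 µM signal for about six hours. Work with the latter unless the double mutant clearly responds.

Next, follow log-spaced standards from 1 nM to at least 10 µM, plus a solvent blank, for six hours or longer. Confirm the upper plateau, which may lie above 1 µM, and add standards around the midpoint. GFP(ASV) can have a half-life of roughly six hours, so brightness settles slowly, and an early reading could mistake weak signal for complete removal. Experience varies among labs, so let these checks set your conditions.

Finally, dilute each filtrate onto the rising part of the curve and assay it with fresh, uninduced cells. Correct for dilution and calculate percent removal as 100 × (1 − remaining concentration/5 µM).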